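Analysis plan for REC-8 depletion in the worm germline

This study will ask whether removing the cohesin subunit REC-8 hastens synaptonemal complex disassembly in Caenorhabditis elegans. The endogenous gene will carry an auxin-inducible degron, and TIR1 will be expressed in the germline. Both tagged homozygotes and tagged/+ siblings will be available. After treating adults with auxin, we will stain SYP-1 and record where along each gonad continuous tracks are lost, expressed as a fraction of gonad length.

The natural first choice is to compare treated homozygotes with treated tagged/+ siblings, trusting the untagged allele to protect the complex. That reasoning can fail. In Drosophila oocytes, cleaving or degrading transgenic Rad21 causes early disassembly, and about half the shift remains with a wild-type allele, despite normal timing in null/+ females. A heterozygous baseline then conceals half the effect.

The outcome is not uniform across laboratories, and whether it carries over to an endogenous tag in worms is unknown. One possibility is that the fly transgene supplies most of the bound protein, in which case our heterozygotes might be unaffected. We will check this directly.

1. Untreated worms of each target genotype will provide the baseline. Each shift will equal the mean untreated disassembly position minus the mean treated position.
2. Treated tagged/+ worms will be analyzed as a possible partial-loss group and will not be pooled with controls.
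3. Null/+ worms will test halved dosage, and auxin-treated TIR1 worms lacking the degron will test the effector. If both match the baseline, neither factor alone explains a shift.
4. All groups, including treated homozygotes, will be processed together and scored blind. We will use one gonad per worm, report confidence intervals and collect enough animals to detect half the homozygous shift.
5. Any follow-up using protease cleavage will use two cut positions. Shifts in the same direction with both cuts and with degradation would argue against toxic fragments, even if their sizes differ.

If the effector-only worms shift, we will resolve the suspected toxicity before interpreting anything else. If homozygotes shift while adequately sampled heterozygotes and effector-only worms do not, we will accept the sibling control for this readout. If heterozygotes shift and effector-only worms remain normal, we will classify the heterozygotes as partial loss and report all effects against untreated worms.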